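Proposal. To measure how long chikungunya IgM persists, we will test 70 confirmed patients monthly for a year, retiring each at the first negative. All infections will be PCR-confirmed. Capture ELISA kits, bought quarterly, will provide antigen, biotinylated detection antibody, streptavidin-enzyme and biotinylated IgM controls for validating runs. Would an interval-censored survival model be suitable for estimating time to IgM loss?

Review. Cross-reaction with related viruses might ordinarily cast doubt on the diagnoses, but PCR settles those.

However, the event being modelled is a signal's disappearance, and the run controls are indifferent to some of the reagents generating it. Under those conditions, a change in the measuring system gets attributed to the subjects.

Because the controls are already biotinylated, they will pass with weak antigen or detection antibody. One bad delivery could retire patients who still have IgM, shortening your estimate with no later sample to correct it.

The model is suitable provided each negative comes from a run in which an independent chikungunya IgM serum reads positive. Aliquot a year's supply of a dependable weak positive, include it with a negative serum every time, and plot its ratio to cutoff by lot. Screen each new lot with 8 to 10 known sera. If the weak serum fails, repeat the run before retiring anyone.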